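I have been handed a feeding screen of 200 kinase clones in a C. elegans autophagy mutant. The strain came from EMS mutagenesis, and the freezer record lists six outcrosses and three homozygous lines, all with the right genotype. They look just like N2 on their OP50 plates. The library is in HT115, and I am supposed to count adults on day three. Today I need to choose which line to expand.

I can't choose from these plates. A background mutation can be almost invisible on OP50 yet severely delay growth on HT115 without RNAi, like the copper-importer mutation in RB2355. Six outcrosses would usually leave a closely linked one in place.

I'll time all three lines to mid-L4 on pure empty-vector HT115 beside N2 and an independent CRISPR allele, keeping siblings on OP50 and allowing five days or more. I'll use bleached eggs, since even 1% OP50 can conceal the delay. I'll expand a line that matches the independent allele, then set the counting day.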